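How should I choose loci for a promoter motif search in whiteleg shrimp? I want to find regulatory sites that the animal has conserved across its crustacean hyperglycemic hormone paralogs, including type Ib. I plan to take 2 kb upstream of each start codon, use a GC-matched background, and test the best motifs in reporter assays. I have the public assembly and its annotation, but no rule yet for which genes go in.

Your search will treat each annotated locus as a separate witness to what selection has preserved. That fails when loci are pieces of one long, recently multiplied sequence. They agree because they were copied together, and what they agree on may have nothing to do with the host's regulation.

In this species, many apparent type-Ib genes seem to belong to copies of an integrated nimavirus. The evidence comes from one assembly, so check yours. Since the virus spans some 280 kb, the upstream windows of those genes would be viral as well. They could dominate the ranking, and you would take a viral sequence into reporter assays as a conserved shrimp control element.

Base your rule on the fact that an apparent set of paralogs can be a single gene in a many-copy endogenous virus. Filtering for introns, complete coding sequence or hormone motifs won't remove it. Group the near-identical genes and align their surroundings far beyond your 2 kb. Where similarity continues through the neighbors, compare the shared region with endogenous virus sequences, extending a consensus to its ends if necessary. Map that back, and see whether nonoverlapping matched length divided by element length approximates the size of the group. Drop each locus confirmed inside the virus, hold back fragments too short to place, and search the remaining promoters, using one allele per locus.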